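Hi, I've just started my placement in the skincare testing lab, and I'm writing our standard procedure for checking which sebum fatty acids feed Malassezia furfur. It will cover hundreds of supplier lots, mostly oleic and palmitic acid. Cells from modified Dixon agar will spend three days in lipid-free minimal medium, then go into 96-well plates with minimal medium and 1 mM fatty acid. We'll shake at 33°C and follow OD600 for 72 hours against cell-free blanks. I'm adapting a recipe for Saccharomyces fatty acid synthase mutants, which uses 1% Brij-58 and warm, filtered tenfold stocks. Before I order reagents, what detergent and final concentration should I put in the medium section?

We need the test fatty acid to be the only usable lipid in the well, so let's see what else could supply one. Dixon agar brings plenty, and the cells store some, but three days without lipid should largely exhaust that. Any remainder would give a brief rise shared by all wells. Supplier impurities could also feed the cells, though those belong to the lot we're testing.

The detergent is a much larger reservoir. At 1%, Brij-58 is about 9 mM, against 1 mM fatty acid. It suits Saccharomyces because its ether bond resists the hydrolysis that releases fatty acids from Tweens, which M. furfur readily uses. Is it enough, though, that the detergent isn't food? The ether bond should keep that reservoir closed to Malassezia's lipases too, which deals with false positives. But we also need a clear well to mean that the fatty acid was unusable. That holds only if this species tolerates the carrier and can take fatty acid from it, and our recipe was developed for a quite different yeast.

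Nothing in the set-up predicts whether it can, so here we have to lean on the limited experimental evidence for Malassezia. Once starved, M. furfur usually won't grow in Brij-58 even with 1 mM oleic or palmitic acid, and less Brij is no cure. We can't say whether toxicity or poor delivery is responsible. The same acids normally feed it well in Tergitol NP-40, which gives no growth alone. Splitting one good lot between the two carriers would make this visible within three days.

Specify 1% (w/v) Tergitol NP-40 final, which is different from Nonidet P-40, because Brij-58 risks leaving every well clear. Include a known good lot and inoculated, detergent-only wells on each plate.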